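A microbiologist naturally assumes that ethanol releases the same share of dye from every stained bacterial film. Yet treated films can hold back more than controls, possibly because their cells attach more densely. The extra dye is discarded with the vessel, and a real increase in staining vanishes.

Serum analysis has a similar weakness. Precipitating proteins with acetonitrile gives weaker metabolite signals unless the serum is acidified first, probably because protein-bound metabolites leave with the pellet. In both cases, yield depends on how the target is held as well as on its abundance.

**Worked case**

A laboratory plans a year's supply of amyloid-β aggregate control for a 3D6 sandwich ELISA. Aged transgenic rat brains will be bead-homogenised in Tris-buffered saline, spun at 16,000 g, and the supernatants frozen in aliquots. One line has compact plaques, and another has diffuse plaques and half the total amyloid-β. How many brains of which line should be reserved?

Compact plaques resemble the retentive film and the protein pellet, since their contents should largely be left behind. Budgeting from totals could therefore overestimate that line's yield. Harsher extraction is no remedy here, because it may dismantle the aggregates wanted.

Among aged mice, loose deposits can give the greatest 16,000 g signal despite lower totals and fewer small oligomers, probably by fragmenting during homogenisation. The order reverses at 100,000 g. For rats this is only a suspicion, so pilot both lines at both forces before reserving animals.

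Multiply each 16,000 g supernatant's volume by the dilution factor that reaches the target signal, and divide the year's required volume by this yield. If much of the signal sediments at 100,000 g, omit further clarification, mix while dispensing, and check that first, last and thawed aliquots agree.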